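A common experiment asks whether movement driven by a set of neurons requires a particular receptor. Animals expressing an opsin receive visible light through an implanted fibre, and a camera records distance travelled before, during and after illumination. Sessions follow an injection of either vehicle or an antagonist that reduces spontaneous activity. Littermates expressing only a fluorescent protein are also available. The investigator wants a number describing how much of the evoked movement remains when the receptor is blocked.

Each light-on measurement arises from baseline movement, a reaction to light delivery, L, and an opsin-specific effect, S. The treatment, t, can alter all three. Subtracting baseline distance per minute leaves these expected changes:

Δ(opsin, t) = L(t) + S(t)

Δ(control, t) = L(t)

It follows that S(t) = mean Δ(opsin, t) − mean Δ(control, t), provided both groups share the treatment, light protocol and previous exposure. Keep absolute units, since low baselines inflate percentages.

Using undrugged controls for drugged opsin animals instead yields S(drug) + L(drug) − L(vehicle). This can be positive even when the block is complete. Finding L(vehicle) near zero does not constrain L(drug), and light-off periods contain no L at all.

Both groups therefore need both treatments. Compare the controls' changes first, then estimate each S with a confidence interval. Survival requires S(drug) to be reliably positive, while attenuation is tested by S(drug) − S(vehicle). A wide interval spanning zero settles nothing.

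Evidence that drugs enlarge L is narrow and the mechanism is untested, so measure L(drug) on your own apparatus.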